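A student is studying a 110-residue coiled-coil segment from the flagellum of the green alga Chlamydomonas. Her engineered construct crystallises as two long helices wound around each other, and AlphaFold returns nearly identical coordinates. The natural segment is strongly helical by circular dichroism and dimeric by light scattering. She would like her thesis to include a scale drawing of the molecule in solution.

Question 1. Do her results justify drawing a long rod?

Answer. They do not yet justify it. Helices can pack in several ways at similar energy, so the crystal and the prediction may have landed on the same wrong arrangement. Light scattering only counts the chains here. If each chain turned back on itself, the resulting four-helix bundle would still be helical and dimeric, but about half as long.

Question 2. Which measurements would tell the two shapes apart?

Answer. She needs length and thickness from small-angle X-ray scattering coupled to size-exclusion chromatography. First she should check the masses of both constructs over a tenfold span of concentration, since engineering can change assembly. She then measures the natural segment where a single species prevails.

The largest distance in the P(r) distribution is the length, which she compares with the crystal after allowing for missing residues. Continuous helices would span about 110 × 1.5 = 165 Å.

For thickness, she plots ln[qI(q)] against q², with intensity I and q = 4π sin(θ)/λ. The straight portion, limited to qRc below about 1.3, gives the cross-sectional radius as Rc = √(−2 × slope). Around 8–9 Å suggests two helices. Around 10–14 Å, together with a length near 80 Å, suggests paired hairpins. These guides fail for globular or mixed samples.

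Question 3. How should she turn those dimensions into a defensible model?

Answer. She fits every complete candidate to the full curve, inspecting residuals and χ². Even a χ² of 1–2 counts only if mass, length and thickness also agree. If hairpins are favoured, she builds and refits them. An extended antiparallel tetramer structure, if available, can be cut at its midpoint and adjacent helix ends looped together with the hydrophobic core intact. Repeated molecular dynamics runs then test whether the model is steadier than controls displaced in register by one to eight residues. It remains a model, and look-alike orientations or registers require crosslinking or mutagenesis.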